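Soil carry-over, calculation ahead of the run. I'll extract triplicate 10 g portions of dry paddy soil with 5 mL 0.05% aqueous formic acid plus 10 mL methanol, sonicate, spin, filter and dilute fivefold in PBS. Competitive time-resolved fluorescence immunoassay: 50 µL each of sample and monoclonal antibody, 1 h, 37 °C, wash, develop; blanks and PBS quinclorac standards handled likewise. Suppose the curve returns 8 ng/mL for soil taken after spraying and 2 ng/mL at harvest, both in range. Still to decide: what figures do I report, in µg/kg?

Let's follow the quinclorac from 10 g of dry soil into a nominal 15 mL of solvent. Some liquid stays in the pellet and filter, but it has the same concentration as the liquid we collect, so we still use the full volume. Contraction on mixing changes that by only a few percent. Could much remain sorbed? Quinclorac is a fairly weakly sorbed acid, and sonication in two-thirds methanol should release most of it. Aged residues may extract less well, but recovery would have to fall fourfold to explain the decline, which is unlikely.

Next we dilute fivefold, leaving about 13% methanol, and the PBS absorbs the trace of acid. Adding antibody brings methanol to about 7%. The standards undergo that same halving, so it adds no factor to our calculation.

In the well, methanol or soil organic matter absent from the standards could weaken binding and read as extra quinclorac. However, many antibodies tolerate that much methanol, this solvent extracts little humic acid, and each well receives extract from only about 7 mg of soil. Washing and time-gated reading remove most optical interference. We would expect modest bias at most, mattering more at harvest, and untreated soil run with and without a spike would quantify it.

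So we multiply each reading by 5 × 15 mL ÷ 10 g, or 7.5 mL/g. We report 60 µg/kg dry soil after spraying and 15 µg/kg at harvest, uncorrected for recovery, with about a quarter of the initial extractable residue remaining.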